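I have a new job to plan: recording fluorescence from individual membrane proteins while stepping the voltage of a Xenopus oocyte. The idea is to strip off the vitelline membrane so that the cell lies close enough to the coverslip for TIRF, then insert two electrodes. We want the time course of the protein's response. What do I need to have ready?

My first thought is clean glass, but that would undermine the measurement. TIRF sees only the underside, and a peeled oocyte's underside clamps slowly against bare glass. I could end up timing membrane charging and calling it protein motion.

So the thing I most need is polyethylenimine (PEI), molecular weight about 750,000. On that coating the underside follows steps much faster, and spots consistent with single molecules remain visible. It probably holds open a wider conductive layer of saline.

I'll clean the coverslips with piranha, adding three parts 30% hydrogen peroxide slowly to seven parts concentrated sulfuric acid. I need training beforehand, plus the fume hood and protective gear. Organics stay away, and the vessel is never sealed. After copious rinsing, the glass goes into water for storage.

My saline will be 96 mM NaCl, 2 mM KCl, 1 mM MgCl₂, 1.8 mM CaCl₂ and 20 mM HEPES, and pH 7.4 seems sensible. The coating calls for 200 mM PEI in this saline. That most plausibly counts monomer units, so I'll make about 8.6 mg/mL.

Right before recording, I'll dry a coverslip under nitrogen, put a cured silicone chamber on it and fill it with the PEI for 30 minutes. Then I'll rinse extensively with saline, leaving it full. I'll shrink the oocyte in hypertonic solution, remove the vitelline membrane and lower the cell into place.

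I can't assume this buys submillisecond clamping. Should we want fast kinetics later, I'll first record di-8-ANEPPS responses from the underside on both coated and uncoated glass. Charging must be several times quicker than the process, or that measurement belongs on a cut-open clamp.

For now, I'm going with coated glass, about 14°C and steps of 0.6 to 3 seconds, and I'll verify that the single-molecule average reproduces the macroscopic response.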